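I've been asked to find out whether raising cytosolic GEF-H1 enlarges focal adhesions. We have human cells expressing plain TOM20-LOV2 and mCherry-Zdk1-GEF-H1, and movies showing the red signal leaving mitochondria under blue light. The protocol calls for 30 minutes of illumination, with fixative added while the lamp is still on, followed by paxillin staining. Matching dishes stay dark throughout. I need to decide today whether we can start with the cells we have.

This anchor and cargo make me think about recapture. Plain TOM20-LOV2 tends to aggregate, and GEF-H1 can stay in the cytosol long after LOV2 itself has reverted. That matters whenever someone switches the light off and interprets what follows as the response to withdrawing the protein.

Does any of my readout depend on that? The fixative goes in under the lamp, so these cells never enter a recovery period. All I need is a one-way increase, which the plain anchor supports and our movies already show. Recloning or doubling the cell count to cover failed recovery would buy me nothing.

I'll go ahead with the existing cells. I'll set the lamp to the lowest power that gives full release and keep it on through fixation. The dark dishes will be handled and fixed under red light so that their cargo stays put. Then I'll stain both groups together, image them with identical settings, and compare adhesion area per cell across independent repeats. I can plate this afternoon.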